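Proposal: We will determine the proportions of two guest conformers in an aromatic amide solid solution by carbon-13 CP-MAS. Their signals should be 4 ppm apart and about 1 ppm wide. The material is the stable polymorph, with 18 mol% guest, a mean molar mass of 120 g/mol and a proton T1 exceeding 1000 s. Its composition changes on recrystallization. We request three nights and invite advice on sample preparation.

Review: Overlap is the customary objection to such a fit, but the expected separation is ample.

My concern is that a small signal must be built up from a system that takes many minutes to recover. When nearly all the time goes on waiting, few repeats accumulate and noise dominates the weakest features. Three nights here would yield around a hundred scans at best. With the guest divided between two conformers, the rarer one could disappear, leaving you to report a single conformation.

You can introduce a relaxation agent without regrowing the crystals. Vigorous dry milling with copper(II) chloride can lower this material's T1 to about 1 s and leave the polymorph intact, a potential thirtyfold gain in signal-to-noise. The bulk protons probably communicate with the copper by spin diffusion.

Please reserve untreated powder and record its diffraction pattern. Add 1.8 mg of anhydrous CuCl2 per 100 mg, which is 1.6 mol%, and ball-mill at 30 Hz for 30 minutes. Check for new reflections, an amorphous halo, and peak shifts that would indicate altered guest content. Measure saturation recovery over 0.01–30 s, adding a few much longer delays to expose poorly doped material, and recycle at 1.3 times T1. Finally, since unchanged diffraction doesn't guarantee unchanged populations, compare your ratio with a refinement of an undoped single crystal.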